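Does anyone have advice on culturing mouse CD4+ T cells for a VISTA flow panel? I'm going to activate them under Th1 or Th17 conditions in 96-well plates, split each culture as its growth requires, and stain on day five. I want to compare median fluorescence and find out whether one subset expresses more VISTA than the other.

Test the effect of splitting before you compare subsets. Activated mouse CD8+ cells in 96-well plates lose surface VISTA within a day when diluted below about 3 × 10⁶/mL, yet retain it for at least three days when dense. Whether CD4+ cells do likewise is unsettled. If they do, different splitting schedules could pass for a subset difference.

For each subset, take a batch that stains positive, using a viability dye and a knockout or isotype control. Hold one portion at 3 × 10⁶ live cells/mL in its own medium in a 96-well plate, and split the other as intended. Measure intensity above background after 24 hours and on your harvest day. Feed the dense portion by partial exchange and restain a day later, since fresh medium might itself reduce expression.

If the dense reference fades, or you have no positive batch to begin with, look into staining, activation and previous dilutions. This pilot can expose a loss but won't give its mechanism. Keep your routine if the split cells match a clearly positive reference. If either subset comes out dimmer, run both at 3 × 10⁶/mL.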